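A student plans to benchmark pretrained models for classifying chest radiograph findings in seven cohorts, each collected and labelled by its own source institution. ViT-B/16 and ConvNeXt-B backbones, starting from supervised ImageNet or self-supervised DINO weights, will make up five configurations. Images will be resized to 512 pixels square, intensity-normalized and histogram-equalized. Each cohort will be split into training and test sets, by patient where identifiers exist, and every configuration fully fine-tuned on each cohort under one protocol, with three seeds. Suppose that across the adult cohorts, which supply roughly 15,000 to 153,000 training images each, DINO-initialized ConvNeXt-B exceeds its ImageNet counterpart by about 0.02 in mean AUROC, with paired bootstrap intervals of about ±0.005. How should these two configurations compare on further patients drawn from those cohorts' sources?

Within each cohort, training and test images share scanners, acquisition protocols and labelling procedures. A network can therefore earn some of its score from local cues, such as a portable-film marker that tends to accompany sicker patients, and one initialization might exploit those cues better than the other.

For that to overturn this prediction, the cues would have to help on the test set and then stop helping on the new patients. But the new patients come from the same sources, with the same equipment and labelling habits, so whatever is predictive in the held-out images should remain predictive for them. Each model is also trained and scored within one cohort, so simply recognizing the institution earns it nothing. Local cues would matter for a claim about an unfamiliar hospital, which is a different question.

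The comparison itself is well matched. Both configurations have the same architecture, preprocessing, splits and fine-tuning protocol, and each is run with three seeds. The difference of 0.02 is about four times the half-width of the paired interval, well beyond test-set sampling noise.

DINO-initialized ConvNeXt-B should therefore keep its lead on further adult patients from these sources, by about 0.02 in mean AUROC, with roughly 0.015 to 0.025 as a reasonable range. Individual findings and cohorts will show somewhat larger or smaller gains, but on average it is the better of the two for these populations.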